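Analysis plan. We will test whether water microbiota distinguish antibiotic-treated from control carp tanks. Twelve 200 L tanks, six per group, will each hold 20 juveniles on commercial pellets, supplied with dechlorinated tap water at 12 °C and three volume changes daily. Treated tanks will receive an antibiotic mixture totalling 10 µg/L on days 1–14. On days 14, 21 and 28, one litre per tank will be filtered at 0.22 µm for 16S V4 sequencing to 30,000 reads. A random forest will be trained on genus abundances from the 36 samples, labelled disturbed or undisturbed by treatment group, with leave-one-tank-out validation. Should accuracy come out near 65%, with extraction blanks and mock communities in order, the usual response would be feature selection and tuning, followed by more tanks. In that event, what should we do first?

An accuracy of 65% is about 23 of 36 samples, from only twelve independent tanks, so I couldn't confidently distinguish it from chance. Clean blanks and mocks make a laboratory fault unlikely, 30,000 reads should reveal substantial shifts in common genera, and holding out whole tanks prevents leakage. Tuning might help if a signal were buried among irrelevant genera, but that assumes the samples labelled disturbed really are.

A bacterium in this water meets 10 µg/L at most, divided among several drugs. That is below typical inhibitory concentrations for most combinations of drug and organism, although potent compounds can select at such levels. It grows slowly at 12 °C and stays about eight hours on average before being flushed out, leaving little time for a small growth disadvantage to alter abundances. Its replacements come from the same tap water and feed in both groups, and from fish and biofilms. Those last two experience the full fortnight and could carry a lasting effect, but I can't assume they do.

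By day 21, some 21 tank volumes have passed through since dosing ended, and by day 28, 42. Two thirds of my disturbed samples therefore come from water that should be essentially free of drug. They may have recovered or never changed. The label records treatment, and neither tuning nor more tanks can make it describe a disturbance that is absent.

I would first test whether treatment measurably changed the community, using the existing data. I'd compare the six treated and six control tanks on day 14 by a permutation test on community distances, reporting effect size against variation among controls, then see whether any separation persists on days 21 and 28. Separation only on day 14 would call for revising the later labels, while none would send me back to the exposure design. I'm confident this comes first, though weak or transient disturbance remains a suspicion.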